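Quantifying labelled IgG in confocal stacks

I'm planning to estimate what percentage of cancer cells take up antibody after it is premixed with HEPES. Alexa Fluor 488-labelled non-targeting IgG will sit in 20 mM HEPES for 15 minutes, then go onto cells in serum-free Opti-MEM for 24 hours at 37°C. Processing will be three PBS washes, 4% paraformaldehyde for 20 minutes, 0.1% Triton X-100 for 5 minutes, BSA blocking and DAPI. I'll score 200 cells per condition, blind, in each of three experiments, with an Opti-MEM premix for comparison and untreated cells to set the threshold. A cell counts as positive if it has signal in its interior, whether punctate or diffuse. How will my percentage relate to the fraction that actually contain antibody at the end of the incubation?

The score is taken from fixed, permeabilised cells, whereas the quantity of interest belongs to living cells, so the question is whether processing adds or removes interior signal. Untreated cells correct for autofluorescence, but have no antibody to redistribute. The Opti-MEM premix would not cancel such an artefact either, if HEPES changed how much antibody stuck to the surface.

Entry during fixation is therefore worth considering. It is a real problem for strongly cationic peptides, which coat the membrane, survive washing and then bind intracellular structures once the membrane is disrupted. To inflate this count, enough IgG would have to survive three washes, escape crosslinking and settle inside otherwise negative cells at levels above threshold. A non-targeting IgG of about 150 kDa generally binds cancer cell surfaces weakly, and 20 minutes in paraformaldehyde tends to fix any remainder in place before Triton is added. That residue would appear as a rim or surface spots, which confocal sections can usually distinguish from the interior. The contribution should be small beside 24 hours of uptake.

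The opposite error is loss of internal antibody during permeabilisation. However, paraformaldehyde retains proteins of this size well, and five minutes in 0.1% Triton is mild. Alexa Fluor 488 also remains fluorescent in acidic compartments. Only cells already near the threshold are likely to be missed.

The percentage should therefore be a reasonable estimate of the fraction containing detectable antibody-derived label at the end of incubation, with perhaps a slight undercount of weakly loaded cells. Substantial inflation from fixation is unlikely. Because puncta count, the figure includes antibody in endosomes and lysosomes, some of it partly degraded, and ordinary fluid-phase uptake may make the Opti-MEM group positive too. That is real uptake under the stated definition, although it does not establish delivery of intact antibody to the cytosol.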